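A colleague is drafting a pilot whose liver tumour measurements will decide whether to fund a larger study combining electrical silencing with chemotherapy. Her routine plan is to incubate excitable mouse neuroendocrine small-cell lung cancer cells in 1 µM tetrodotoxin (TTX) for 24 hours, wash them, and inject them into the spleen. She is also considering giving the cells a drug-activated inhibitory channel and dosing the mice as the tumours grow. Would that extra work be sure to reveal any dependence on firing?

Treating cells before injection is the usual way around TTX's toxicity in animals, but the inhibition ends with the wash. In excitable mouse lines of this type, the procedure increases liver tumour burden, even though continuous TTX suppresses colonies. Her routine pilot could sink the larger study without ever testing growth under inhibition.

No, the channel is not sure to work. It can slow liver tumour growth and prolong survival, but the practical schedule leaves seeding and two days a week without dosing. It is still the better design, because it acts during the growth she wants to measure. She should proceed as follows.

1. Check the premise in culture. Add 1 µM TTX one day after plating and leave it for 10 days, with vehicle wells and a non-excitable line for comparison. Only the excitable cells should lose colonies.
2. Express PSAM4-GlyR and luciferase in the tumour cells, and prepare matching luciferase cells without the channel.
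3. Confirm by recording that the ligand, uPSEM817 tartrate, silences the channel-bearing cells. Without this check, an unchanged tumour burden would be uninterpretable.
4. Inject each cell type into its own mice, and divide both sets between ligand and vehicle. These four groups separate silencing from effects of the ligand or channel alone.
5. Give the ligand intraperitoneally at 0.3 mg/kg on five days each week, beginning on day 3 after injection. Continue for as long as liver luminescence is being followed.

If growth is unchanged, she can say that this schedule did not slow it, but the gaps prevent her from declaring firing unnecessary. Nor will the pilot tell her whether firing matters for initial seeding.

She should replace the pretreatment pilot with the channel experiment, and support the combination study if the ligand slows tumours specifically when they carry the channel.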